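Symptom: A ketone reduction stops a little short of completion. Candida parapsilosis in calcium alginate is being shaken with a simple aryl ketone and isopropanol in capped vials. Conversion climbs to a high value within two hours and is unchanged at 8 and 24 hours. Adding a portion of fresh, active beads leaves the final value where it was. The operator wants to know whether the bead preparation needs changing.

Diagnosis: The reaction has most likely reached equilibrium. Bead chemistry becomes a suspect when a ketone reacts slowly throughout the day, and in that case gelling this yeast with zinc instead of calcium can raise conversion considerably for a single run. Here the plateau arrives quickly and fresh catalyst does not move it, so catalytic activity is not the limit. Changing the gelling ion cannot be expected to help.

Action: Continue with calcium alginate and adjust the reaction mixture. Each molecule of ketone reduced turns one molecule of isopropanol into acetone, and the accumulating products drive the reverse reaction.

1. Set up one vial under the current conditions as a reference.
2. In a second vial, lower the ketone concentration or modestly increase the isopropanol. Avoid a large increase, which can damage the enzyme.
3. Compare the plateaus. A higher endpoint with a greater excess of isopropanol supports the diagnosis.
4. Recheck enantiomeric excess under the conditions you adopt.

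If the present yield is adequate, simply harvest at the plateau and remove the remaining ketone during purification.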